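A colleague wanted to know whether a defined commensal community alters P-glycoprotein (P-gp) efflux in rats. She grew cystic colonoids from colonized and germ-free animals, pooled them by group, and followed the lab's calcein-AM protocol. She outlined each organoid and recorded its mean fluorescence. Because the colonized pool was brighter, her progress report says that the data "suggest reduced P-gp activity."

Even "suggest" goes too far, because increased activity could produce the same images. Calcein-AM must be hydrolyzed before it fluoresces, and commensals can induce carboxylesterases much more strongly than they induce P-gp. Faster trapping may then outweigh faster export. Her outlines also enclose the lumen, which is where an inward-facing epithelium sends its substrate.

The report should read, "Colonoids from colonized rats were brighter, but this assay cannot distinguish hydrolysis from efflux." She should not assert esterase induction either, since support for that explanation is slight. Expression measurements and initial hydrolysis rates in protein-matched lysates would show whether it is a concern in her cultures.

To answer her question on the same microscope, she should keep each rat's cultures separate, confirm by staining that P-gp faces the lumen, and load rhodamine 123, which fluoresces without processing. She should divide luminal by epithelial intensity and compare how far tariquidar reduces that ratio in each group. Quantitative transport rates would require measurements in both directions across intact monolayers on inserts.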